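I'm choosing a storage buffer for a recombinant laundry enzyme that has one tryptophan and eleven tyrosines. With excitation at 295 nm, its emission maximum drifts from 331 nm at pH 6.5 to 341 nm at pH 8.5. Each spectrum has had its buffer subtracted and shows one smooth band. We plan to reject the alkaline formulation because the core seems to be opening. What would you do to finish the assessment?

Hold that decision until you know what is glowing. Some protein tyrosines ionize around pH 8, and the resulting tyrosinate absorbs at 295 nm and emits at 340-345 nm. That could produce your drift without any opening, and buffer blanks cannot remove it.

Replace the tryptophan with phenylalanine and repeat the pH series at identical concentration and settings. If this variant is essentially dark, the shift belongs to tryptophan. If it fluoresces, incorporate 7-azatryptophan at the original site and compare formulations using 310 nm excitation, checking that labelled enzyme stays active and unlabelled enzyme gives no band.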